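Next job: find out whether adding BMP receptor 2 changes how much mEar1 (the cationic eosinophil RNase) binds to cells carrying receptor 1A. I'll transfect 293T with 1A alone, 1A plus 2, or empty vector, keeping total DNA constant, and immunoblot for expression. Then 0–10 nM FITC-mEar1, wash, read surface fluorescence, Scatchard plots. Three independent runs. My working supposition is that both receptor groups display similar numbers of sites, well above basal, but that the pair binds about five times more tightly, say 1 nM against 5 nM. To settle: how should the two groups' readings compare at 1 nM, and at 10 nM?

For a single class of sites, occupancy is L/(Kd + L), provided I use enough volume to avoid depleting the ligand. At 1 nM, that gives 1/2 for the pair and 1/6 for 1A alone. At 10 nM, it gives 10/11 and 10/15, or 91% and 67%.

Could sticking through the protein's positive charge, or through FITC, mimic this? Some binding to surface heparan sulfate is likely. To create a difference, though, it would have to vary between groups, and all three have the same cell line, DNA load, conjugate and washes. Empty vector measures that background, and I'm supposing both receptor groups sit well above it. I'll subtract it at each concentration before plotting.

With similar site numbers, the corrected readings will follow occupancy, and the Scatchard lines should share an x-intercept, with the pair's five times steeper. So 1A plus 2 should read about three times as high as 1A alone at 1 nM, but only about 1.4 times as high at 10 nM, as both approach the same plateau.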